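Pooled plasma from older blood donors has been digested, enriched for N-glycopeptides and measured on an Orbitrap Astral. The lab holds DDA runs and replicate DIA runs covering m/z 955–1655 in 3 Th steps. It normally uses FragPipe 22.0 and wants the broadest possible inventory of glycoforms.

Follow one glycopeptide into a library. It must be selected in DDA, identified and exported. More runs help selection, and longer glycan lists can help identification. Export in the default glyco-N-DIA workflow, however, requires a UniMod identifier, which neither supplies. Counting unique peptide-glycan pairs gives:

Retention = pairs exported / pairs identified.

Expect little more than half to survive. The remainder cannot be matched.

Now follow the same molecule through DIA. It is fragmented whatever its database status, and its intact isotope pattern appears in MS1. Joining those observations makes a searchable spectrum.

The deepest route is thus to search DIA directly in Byonic with MS1-derived masses and charges. Permit two precursors per scan, 10 ppm precursor error and 20 ppm fragment error. Accept repeatedly detected hits at a 1% false discovery rate per run. DIA-Umpire recovers roughly a quarter as much, while MSFragger treating these scans as DDA barely works.

Support for these ratios is slim, and engines control errors differently. Calculate your own retention and examine Y ions for important assignments.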